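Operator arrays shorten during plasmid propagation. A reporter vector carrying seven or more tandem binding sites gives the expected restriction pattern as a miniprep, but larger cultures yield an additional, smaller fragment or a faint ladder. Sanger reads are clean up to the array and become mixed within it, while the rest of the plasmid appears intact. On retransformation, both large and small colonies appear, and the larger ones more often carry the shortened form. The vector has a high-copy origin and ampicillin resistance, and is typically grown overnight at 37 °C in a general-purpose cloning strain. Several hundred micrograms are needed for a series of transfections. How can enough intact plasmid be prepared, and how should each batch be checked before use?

The repeats are recombining, and deleted plasmids outgrow intact ones. Retransform a verified miniprep into NEB Stable or Stbl3 and grow everything at 30 °C.

- Pick several small colonies, screen by digest, and freeze glycerol stocks immediately.
- Use fresh 100 µg/ml carbenicillin, which holds selection better than ampicillin.
- Inoculate two or three separate 500 ml LB cultures from young starters, harvest before saturation, and miniprep a sample of each. Freeze the pellets, then maxiprep only intact ones, endotoxin-free.

For every final batch, digest about 1 µg with enzymes closely flanking the array and run it on 2% agarose beside verified DNA, rejecting any with smaller bands. Confirm repeat number by nanopore sequencing, inspecting individual reads because the consensus hides minority deletions.

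If shortening persists, use a low-copy backbone or resynthesise the array with varied spacers.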